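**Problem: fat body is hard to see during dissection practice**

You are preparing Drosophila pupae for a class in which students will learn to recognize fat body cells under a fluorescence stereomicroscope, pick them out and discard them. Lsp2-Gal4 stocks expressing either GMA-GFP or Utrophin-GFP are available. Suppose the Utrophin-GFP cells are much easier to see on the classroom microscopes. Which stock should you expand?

**What to consider.** Both labels bind actin, and both can change the speed of migrating pupal fat body cells while labelling them well. Utrophin-GFP can also alter their actin meshwork. Picking the better-looking stock is therefore unsafe when the work will support conclusions about movement, shape or actin organization.

Your students will only find cells and remove them. The fluorescence serves as a marker, and a cell that crawls more slowly is just as useful for that exercise. Visibility is the right basis for choosing, and there is no need to obtain another reporter or compare speeds with unlabelled siblings.

**What to do.**

1. View a few pupae of the age you will use in class, with the room lit as it will be on the day.
2. Confirm that the GFP filter is in place and that fat body stands out from neighbouring tissue.
3. Set up enough vials to give each student several attempts.

Expand the Utrophin-GFP stock, since it is the easier one to see.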